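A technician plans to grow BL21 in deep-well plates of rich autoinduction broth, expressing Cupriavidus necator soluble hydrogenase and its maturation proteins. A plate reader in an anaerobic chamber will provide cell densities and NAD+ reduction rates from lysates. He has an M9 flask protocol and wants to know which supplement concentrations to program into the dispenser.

**1. What limits the transfer of such recipes?**

The best nickel dose varies between labs, and nobody knows why. This enzyme needs only 1 µM in M9 autoinduction, yet IPTG-induced regulatory hydrogenase gains up to 100 µM.

**2. Why not pick either value?**

In rich broth, 1 µM may fall short. In M9, however, 25–100 µM is useless or harmful for his enzyme.

**3. What should he dispense?**

He should test 0, 1, 25, 100 and 500 µM NiCl2 in triplicate wells, measure density and specific activity, and program the lowest dose giving full activity with acceptable growth.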